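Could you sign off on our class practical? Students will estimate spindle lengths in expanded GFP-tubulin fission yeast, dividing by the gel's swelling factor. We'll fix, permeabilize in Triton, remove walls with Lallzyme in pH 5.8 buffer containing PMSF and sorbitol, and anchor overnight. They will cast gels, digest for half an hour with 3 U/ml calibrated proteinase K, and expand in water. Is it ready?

One combination needs attention: your final digestion is as light as it can be, and you are disabling a similar activity in an earlier reagent. Impurities sometimes do useful work unnoticed, and a step with no reserve cannot compensate when they stop.

Lallzyme's own protease apparently does some of the homogenizing in this method. With PMSF, cells can lag well behind the gel. A cell that expands 2.5-fold in a fivefold gel would give your students half the true spindle length.

Make three edits first. Remove PMSF from the wall digestion, delete the Triton step before it, and add 0.05% fresh glutathione to the gel mixture. The last two preserve GFP while leaving the protease free to act. Keep the proteinase K step as it is, and rehearse once to confirm that cells and nuclei both enlarge about fivefold.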